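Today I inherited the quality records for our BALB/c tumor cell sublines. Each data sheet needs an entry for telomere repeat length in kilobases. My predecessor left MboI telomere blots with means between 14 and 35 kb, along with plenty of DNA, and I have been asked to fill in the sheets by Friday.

I can't copy those means over, because they include subtelomeric DNA. That adds roughly 10 kb in C57BL/6 cut with HinfI, and anything similar would dominate my shortest subline. My strain and enzyme differ, so I'll calibrate afresh. I'll load equal, fluorometrically measured amounts of each digest on one gel, denature and probe, then regress mean fragment length on total telomeric signal. Provided the plot is linear, its zero-signal intercept estimates the nontelomeric portion. Each sheet gets the mean minus that intercept, with its uncertainty and the raw value.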